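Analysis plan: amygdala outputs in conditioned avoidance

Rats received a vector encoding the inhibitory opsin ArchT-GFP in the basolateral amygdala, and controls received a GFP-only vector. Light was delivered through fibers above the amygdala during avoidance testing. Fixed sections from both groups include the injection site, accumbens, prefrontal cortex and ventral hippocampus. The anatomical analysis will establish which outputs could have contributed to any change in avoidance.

We will define the candidate outputs from the GFP-only brains. ArchT-GFP staining locates the opsin, and some axons may hold too little to detect even after amplification. Light at the cell bodies can still reduce their output, so an opsin-based map could exaggerate pathway specificity. Evidence for such underlabeling is qualitative and comes from a different fusion protein, so we will check this construct directly.

1. We will verify that the groups have comparable serotype, promoter, titer, volume, coordinates and expression time.
2. We will confirm similar cell-body labeling, including any spread into neighboring nuclei.
3. We will stain matched target sections together for GFP and image them with identical settings.
4. We will list every target labeled by either construct as potentially affected, including those with no visible opsin. We will describe targeting as preferential only if both maps support it.

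Labeling alone will not count as proof of inhibition. Calling a target spared will require measuring transmitter release there with and without light. Assigning the behavior to one pathway will require a projection-restricted experiment.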